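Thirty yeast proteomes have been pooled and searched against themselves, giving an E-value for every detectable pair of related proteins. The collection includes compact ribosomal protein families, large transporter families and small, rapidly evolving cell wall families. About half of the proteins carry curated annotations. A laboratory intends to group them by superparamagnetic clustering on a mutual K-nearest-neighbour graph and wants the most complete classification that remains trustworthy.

These data arise because genes duplicate and diverge at unequal rates, producing dense clouds of sequences beside sparse ones. Retaining pairs with E ≤ 0.1 and setting d = −1/log10(E) turns their similarities into distances.

A mutual edge requires each protein to be among the other's K closest. Divergent proteins often fail this test at small K. Yet raising K relaxes the test for everyone, so resolved families acquire outside edges that can align their spins with those of other families. Partitioning the proteins between two runs gives

change in errors = change among shared + errors among gained − former errors among lost.

The shared set is usually much the largest, so its term can dominate although most gained proteins are correct. The algebra does not guarantee this, and empirical support is limited, so tally all three terms. It does show the remedy: settled assignments must be fixed before K grows.

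Start, therefore, at K=2. Using 20 spin states, warm from almost zero to complete melting in increments of 0.01, with 200 iterations each, carrying the configuration forward. Connect neighbours with spin correlation above 0.5, and confirm that finer increments barely matter.

Families of different density melt at different temperatures, so take leaves wherever they appear. A leaf is a cluster that melts without breaking into at least two pieces of three or more proteins. Freeze it, and substitute the member that minimises summed distance to the rest. Cluster these substitutes with all unassigned proteins at K=6, then repeat at 20, 64 and all neighbours, scoring substitutes by their earliest placement.

Because freezing retains mistakes as well, each round needs checking. Label clusters having four or more annotated proteins with the annotation at least half of those share. From true positives, false positives and false negatives, compute (FP+FN)/(TP+FN). Compare this error and coverage with fixed-K results, give sensitivity both including and excluding unclustered proteins, and finish when additions become unacceptably inaccurate.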